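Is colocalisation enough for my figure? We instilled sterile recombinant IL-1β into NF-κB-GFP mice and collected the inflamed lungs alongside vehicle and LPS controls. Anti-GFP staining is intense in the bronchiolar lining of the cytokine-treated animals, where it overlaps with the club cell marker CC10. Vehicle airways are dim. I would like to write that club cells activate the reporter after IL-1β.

Yes, go ahead with the images. You would need qPCR on purified cells as the deciding test if a mild stimulus, such as endotoxin-free carbon, had inflamed the lungs without producing visible GFP. Blank sections would then exclude nothing, however good the LPS control looked. Your cytokine is sterile too, but it gives intense staining in the very cells you are describing, so detection is evidently adequate. Score the percentage of CC10-positive cells containing GFP, blind to treatment and at matched exposure, and compare with vehicle using one value per mouse.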